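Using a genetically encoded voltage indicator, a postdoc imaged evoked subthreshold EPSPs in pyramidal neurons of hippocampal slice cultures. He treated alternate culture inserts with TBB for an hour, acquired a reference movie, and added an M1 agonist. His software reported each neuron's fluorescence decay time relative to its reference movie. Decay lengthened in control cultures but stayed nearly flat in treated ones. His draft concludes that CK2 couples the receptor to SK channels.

The draft needs a direct measurement of SK current. An optical EPSP has the same weakness as an electrical one: TBB can prolong it without any agonist, even with SK blocked. The reference movies were taken after treatment, so the software would score an already slow response as normal. The agonist could still remove about half the SK current while scarcely changing the movie.

He should patch sister cultures treated with vehicle, 10 μM TBB or a second CK2 inhibitor, 10 μM TMCB. Using perforated-patch voltage clamp in 1 μM TTX and 10 μM XE-991, he can evoke tails with 100 ms steps from −50 to +10 mV. Each neuron provides baseline, agonist and 100 nM apamin readings, giving F = (I_agonist − I_apamin)/(I_baseline − I_apamin). His claim requires the inhibitors to raise F toward 1. Similar values across groups would undermine it, although somatic currents can miss regulation in spines.

The evidence across preparations is mixed, so he should also image untreated cultures as TBB washes in, with and without apamin.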